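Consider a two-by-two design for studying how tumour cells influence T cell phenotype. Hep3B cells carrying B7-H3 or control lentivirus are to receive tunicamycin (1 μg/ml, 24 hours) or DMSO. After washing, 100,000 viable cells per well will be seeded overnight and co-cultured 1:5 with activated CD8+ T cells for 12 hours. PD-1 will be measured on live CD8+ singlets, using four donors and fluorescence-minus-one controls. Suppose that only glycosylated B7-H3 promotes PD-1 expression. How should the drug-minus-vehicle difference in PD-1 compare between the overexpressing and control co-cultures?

With vehicle, the overexpressing cells carry more glycosylated B7-H3 and should induce more PD-1 than the controls. Tunicamycin blocks N-glycosylation of newly made protein, so 24 hours of treatment should reduce that active pool in both lines, with more to lose in the overexpressing one.

Tunicamycin also causes ER stress and can kill cells, which raises the possibility that PD-1 falls simply because fewer tumour cells remain. However, the cells are washed and reseeded at equal viable numbers, so death during treatment is already corrected for. Both lines receive the same dose, and any later loss should be broadly shared. It would have to fall much more heavily on the overexpressing line to explain the contrast, and nothing here suggests that.

The drug-minus-vehicle difference, calculated within each donor, should therefore be more negative in the overexpressing co-cultures. Controls should show a smaller fall, or little change, depending on their endogenous B7-H3, so tunicamycin narrows the PD-1 gap between the two lines.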